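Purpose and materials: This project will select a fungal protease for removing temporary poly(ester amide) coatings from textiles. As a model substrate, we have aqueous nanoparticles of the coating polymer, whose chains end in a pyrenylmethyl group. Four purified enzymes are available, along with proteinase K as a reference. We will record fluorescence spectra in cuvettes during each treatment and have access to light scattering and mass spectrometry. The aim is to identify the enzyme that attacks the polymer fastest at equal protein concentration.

Rationale. Enzymes will be ranked by the time at which I_III/I_I peaks. Screening for a decrease would mislead, because particles of this type start at a water-like value near 0.61 and rise to about 0.67–0.69 on degradation. A fixed endpoint is also unsuitable, since the ratio can partly fall back and make a fast enzyme resemble a slow one.

1. Acquisition. We will use purified particles stabilized with poly(vinyl alcohol) for reproducibility. Excitation will be at 339 nm, with fine scans over 350–450 nm and excitation and emission bandwidths of 2.5 and 5 nm. After checking the band maxima, we will calculate R = I(387 nm)/I(376 nm). All readings will be at 37 °C.

2. Validation. Evidence for this response is limited to a few polymers and may not extend to other enzymes. Intact particles and particles held in 2 mM NaOH for 24 hours at 37 °C will establish our direction and range. We will confirm that adding enzyme or base causes no immediate shift.

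3. Time courses. Triplicates will contain about 6.5 µg/mL particles and 167 µg/mL enzyme in water, beside enzyme-free controls. Readings will be taken every few minutes initially, then regularly until R levels off.

4. Detection. We will calculate ΔR = R(t) − R(0), anticipating 0.03–0.08. A rise absent from controls and exceeding three replicate standard deviations will count as degradation, although this threshold is unvalidated.

5. Ranking. The shortest time to peak will identify the fastest enzyme. Curves without a clear maximum will be reported separately. We will neither convert R to percent degraded nor interpret a late decline as recovery.

6. Confirmation. Parallel dynamic light scattering will use fixed detector settings. Roughly a third of the count rate may remain at the peak, so that time will not be reported as completion. Noisy late size estimates will be excluded, and mass spectrometry will verify chain cleavage.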